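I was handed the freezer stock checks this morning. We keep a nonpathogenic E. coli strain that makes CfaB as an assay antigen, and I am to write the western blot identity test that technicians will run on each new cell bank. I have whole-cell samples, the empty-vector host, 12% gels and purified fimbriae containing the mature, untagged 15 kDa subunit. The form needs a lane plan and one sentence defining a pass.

The natural thing to write is "the band must align with the purified standard." But my samples contain whole cells, and lysate can hold CfaB back so that it runs above the same protein loaded pure. That rule could fail good banks every time. My reference needs the same background as my samples, starting with run one.

I will grow the empty-vector host alongside the bank and match cell equivalents. Part of that host lysate gets purified fimbriae before sample buffer, enough to resemble the bank's signal. The lanes will be pure standard, spiked host, bank and unspiked host.

So my sentence is: "Pass if the band aligns with the spiked host band and is absent from unspiked host." I will add that both may lie slightly above the pure standard.

What tolerance should I allow? The slowing is known from just one gel system, with no dependable size, so I need our own repeats of the pure and spiked lanes. For borderline banks, I will spike the bank lysate itself and investigate any persistent doublet.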